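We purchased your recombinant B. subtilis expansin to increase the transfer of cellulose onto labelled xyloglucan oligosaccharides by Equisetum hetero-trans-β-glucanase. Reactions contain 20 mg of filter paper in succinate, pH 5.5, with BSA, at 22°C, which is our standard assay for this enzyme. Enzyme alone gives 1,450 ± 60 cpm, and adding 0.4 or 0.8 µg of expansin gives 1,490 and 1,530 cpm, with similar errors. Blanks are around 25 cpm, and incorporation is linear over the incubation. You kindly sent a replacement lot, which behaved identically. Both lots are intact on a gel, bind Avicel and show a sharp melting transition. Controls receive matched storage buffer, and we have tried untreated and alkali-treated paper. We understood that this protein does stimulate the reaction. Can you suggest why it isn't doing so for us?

The likeliest reason is the pH. At 5.5, this enzyme's optimum, expansin adds very little. Stimulation tends to be strongest near 4.5 and moderate at 6 to 6.8. The cause is uncertain, but the enzyme may loosen cellulose itself at its optimum. Your checks indicate that both lots are folded and able to bind, and your doses should be sufficient.

I would proceed in this order:

1. Run pH 4.5, 5.5, 6.0 and 6.8, with and without 0.4 µg of expansin, in triplicate on both papers. Measure pH in scaled-up mock mixtures, since storage buffer shifts it, and confirm linearity at each value. Subtract blanks and compare differences as well as ratios, because a low baseline inflates ratios. If yield is your aim, check that the gain beats enzyme alone at 5.5.

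2. At the most responsive pH, titrate 0, 0.4 and 0.8 µg, going higher if needed and keeping volume, BSA and storage buffer constant. To save protein, scale the whole reaction down to 5 mg of paper if counts allow. Exchange the expansin into your succinate buffer first if larger additions would bring in much salt or glycerol. Include the top dose without transglucanase to check for trapped label, and confirm that stimulation survives excess BSA.

3. If the gain is small, improve contact with the cellulose. Expansin may bind where it first touches the paper, so apply it in enough liquid to wet the whole piece, about an hour before the enzyme and acceptor.

4. If the response stays flat, check whether access to cellulose limits your reaction. Halve and double the paper at fixed enzyme and acceptor concentrations. If counts barely change, exposing more cellulose is unlikely to help, so retest with less paper.

Should no pH or dose work, test whether about 200 µg/ml weakens wet filter paper strips relative to buffer, since binding alone does not prove loosening activity. If it does not, please send us the results and both lot numbers. If it does, match the cellulose source, pretreatment and expansin concentration to the protocol you are following.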